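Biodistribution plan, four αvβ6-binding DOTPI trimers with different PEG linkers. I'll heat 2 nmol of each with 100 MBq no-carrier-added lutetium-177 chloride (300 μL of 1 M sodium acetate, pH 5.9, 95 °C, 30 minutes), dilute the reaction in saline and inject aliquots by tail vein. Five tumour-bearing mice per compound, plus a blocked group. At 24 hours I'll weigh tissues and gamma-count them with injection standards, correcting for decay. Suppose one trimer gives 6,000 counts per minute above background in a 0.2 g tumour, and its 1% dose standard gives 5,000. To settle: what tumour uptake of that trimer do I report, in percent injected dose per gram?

Let's start with what the counter sees, which is lutetium in any chemical form. We inject without purification, so could some be unbound? At roughly 700 MBq per nanomole, our 100 MBq is about 0.14 nmol of metal, giving around a fourteenfold chelator excess. Acetate at pH 5.9 keeps lutetium soluble while binding it only weakly, and 30 minutes at 95 °C should drive complexation close to completion. Trace metals in the buffer could compete, but would need to occupy most of our 2 nmol, which is unlikely with radiolabelling-grade reagents. A percent or two of free lutetium would show mainly in bone and liver and barely move the tumour value. Routine radio-TLC will confirm incorporation.

Next we have the saline, tubes and syringes. Saline won't strip the chelate, but dilute peptide can stick to plastic. Losses in the stock tube cancel when doses and standards come from the same solution. Only unequal losses afterwards matter, and these should be small if we dispense the standard promptly and account for syringe residue.

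Now we do the arithmetic, with both counts background-subtracted and corrected to the same time. If 1% of the dose gives 5,000 counts per minute, then 6,000 represents 1.2%. Dividing by 0.2 g, we report 6% injected dose per gram at 24 hours for this tumour. The blocked group tells us how much of that uptake is receptor-specific.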